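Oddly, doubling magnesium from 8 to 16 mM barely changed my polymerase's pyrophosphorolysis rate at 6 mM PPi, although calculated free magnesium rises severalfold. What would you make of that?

Most likely, magnesium-dependent chemistry isn't limiting your rate. If a slower step such as nucleotide release sets the pace, even partial metal occupancy costs little, so don't scale rates by calculated occupancy. Alternatively, the roughly 1 to 2 mM left free at 8 mM may already saturate the catalytic site.

A gain could also be cancelled, because extra magnesium converts MgPPi to the dimagnesium complex and encourages precipitation. Above roughly 5 mM PPi, fresh mixes stay dissolved only briefly, perhaps 30 seconds, so time the onset of turbidity in enzyme-free mixes at your reaction temperature.

Then try 4, 6, 8, 12 and 16 mM magnesium at matched pH, adding it last to enzyme, DNA and PPi and sampling before any clouding. A plateau fits either saturation or another limiting step, while a hump suggests inhibition or precipitation. If several half-lives won't fit before clouding, or late points stall, repeat at 1 to 2 mM PPi.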